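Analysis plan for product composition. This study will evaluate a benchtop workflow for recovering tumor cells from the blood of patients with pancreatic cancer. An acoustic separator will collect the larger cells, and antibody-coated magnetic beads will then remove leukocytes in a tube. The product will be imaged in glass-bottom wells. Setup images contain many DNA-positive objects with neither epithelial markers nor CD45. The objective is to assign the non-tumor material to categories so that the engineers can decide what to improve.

The conventional analysis would add lineage antibodies or assume erythroblasts, but both choices presume intact cells. Bare nuclei can accompany large cells and escape beads and antibodies because they lack surface antigens. They may be the leading category.

We will therefore include fluorescent concanavalin A to label nuclear envelope glycans. Since it also binds cell surfaces, its threshold will be set by titration on intact cells and isolated nuclei.

DNA-positive, tumor-marker-negative objects will be assigned when exactly one criterion is met:

- Concanavalin A positivity defines bare nuclei.
- CD45/CD16 positivity defines leukocytes.
- Glycophorin A positivity defines erythroblasts.
- Continuous CD41 with matching morphology defines megakaryocytes, with platelet puncta ignored.

Other objects, potentially including tumor cells, will stay unclassified. We will report counts per milliliter of blood and fractions of total background. Coverage far below 90% will prompt a staining and threshold review.

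Evidence for this separator is lacking, so we will verify absent cytoplasm in brightfield and process healthy blood identically. Staining alone will not establish whether the device creates the nuclei.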